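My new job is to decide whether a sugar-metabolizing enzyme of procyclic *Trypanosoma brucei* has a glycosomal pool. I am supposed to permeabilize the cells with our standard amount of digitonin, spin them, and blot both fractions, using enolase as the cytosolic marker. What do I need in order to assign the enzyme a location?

The customary approach calls anything left after the cytosolic marker has gone organellar, which assumes that all cytosolic proteins leave together. That assumption can fail in *Plasmodium falciparum* treated with KAE609 and saponin. There, 100 nM drug can clear aldolase while leaving part of a cytosolic enzyme that 1 µM releases fully. I do not know whether digitonin does something similar to my enzyme, so I should check.

I will split one uniform culture into equal aliquots and use no digitonin, our standard amount and several higher amounts, holding time and temperature fixed. Each supernatant and pellet gets probed for my target, enolase and a glycosomal matrix marker. Aldolase can fill that last role, since it is glycosomal in trypanosomes. If enolase will not come out, I will inspect the cells and detergent stock first.

A residue that disappears while glycosomes hold their contents would indicate cytosolic behavior. I will judge from the strongest extraction that retains the glycosomal marker, and pursue colocalization if the target levels off in the pellet.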